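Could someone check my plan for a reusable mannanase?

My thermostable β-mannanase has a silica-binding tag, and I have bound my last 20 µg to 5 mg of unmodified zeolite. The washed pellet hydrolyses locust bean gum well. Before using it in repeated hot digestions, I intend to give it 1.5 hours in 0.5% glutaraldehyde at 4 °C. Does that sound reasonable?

With one pellet, use 10%. Zeolite lacks amines, so lasting retention depends on linking proteins together, and a brief, cold 0.5% treatment can leave around half the enzyme removable.

Add 40 µL of 25% glutaraldehyde and 60 µL of 50 mM phosphate, pH 6. Keep your time and temperature, then wash three times.

This dose is not a proven optimum, so test an aliquot with three five-minute room-temperature extractions in 1 M betaine, pH 6. It should stay active and release nothing, while a pinch saved before treatment should shed its enzyme.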